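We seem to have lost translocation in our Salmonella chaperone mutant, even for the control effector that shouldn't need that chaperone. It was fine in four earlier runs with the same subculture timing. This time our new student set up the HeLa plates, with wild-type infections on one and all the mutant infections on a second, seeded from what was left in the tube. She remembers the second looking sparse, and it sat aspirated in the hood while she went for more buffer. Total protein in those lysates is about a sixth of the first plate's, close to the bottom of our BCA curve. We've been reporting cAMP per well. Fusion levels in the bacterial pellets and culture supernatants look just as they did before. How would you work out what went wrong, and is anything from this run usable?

Most likely the second plate had too few healthy HeLa cells, from sparse seeding and then drying. That alone would lower cAMP per well, and every mutant infection was on that plate. Normal fusion expression and secretion argue against a bacterial problem.

Repeat with both strains on one evenly seeded plate, including the control effector and a secretion-deficient negative. Remix cells while seeding, check confluence before infecting, and aspirate a few wells at a time with buffer ready. Report cAMP per mg protein. If the control still fails on healthy monolayers, restreak the mutant from frozen stock.

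Keep the expression, secretion and wild-type data, but exclude the mutant translocation results. Normalizing won't rescue them, because the protein readings are unreliable and sparse cells also received a higher MOI.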